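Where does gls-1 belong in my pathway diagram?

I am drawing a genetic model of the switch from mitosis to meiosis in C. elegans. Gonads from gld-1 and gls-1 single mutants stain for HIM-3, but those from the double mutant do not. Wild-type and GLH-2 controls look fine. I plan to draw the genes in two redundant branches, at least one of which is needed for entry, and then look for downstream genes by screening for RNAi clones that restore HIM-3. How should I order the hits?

Before ordering anything, rescore entry in the double mutant, because both your diagram and your screen assume a block that is probably absent. Germ cells in gld-1 gls-1 can enter meiosis while HIM-3 remains undetectable. Losing RNA regulators can remove a marker's signal without stopping the event it usually reports, so a strain in which every germ line enters can appear completely blocked. Your controls show that the antibody works and that the tissue is permeable, but neither tests whether this mutant expresses HIM-3.

1. Collect wild type, both single mutants and the double about 24 hours past mid-L4. Add gld-3 nos-3 as a control that fails to enter. Avoid gld-2 gld-1 for this purpose, since it often shows some entry.
2. Stain for REC-8, DNA and phosphorylated SUN-1. An antibody to total SUN-1 also labels premeiotic cells and will not do. Run HIM-3 on a separate batch if necessary.
3. Search proximally from the distal tip for a strong reduction in nucleoplasmic REC-8 accompanied by crescent-shaped nuclei. Chromosomal REC-8 may remain.
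4. Accept entry when the nuclei beyond that boundary carry envelope phospho-SUN-1, whatever HIM-3 shows. Scattered labeled nuclei could be dividing. Do not demand pachytene or gametes, because cells may abandon meiosis later.
5. Record a block only when nucleoplasmic REC-8 runs the full length and meiotic shapes and staining are both missing.
6. Build the diagram from the fraction entering in each genotype, stating the markers used.

If the double enters, your claim that entry requires at least one of these genes fails. You could say that their combined loss eliminates detectable HIM-3, though the mechanism is unknown. Your screen would then find modifiers of the HIM-3 signal, which could not be ordered in an entry pathway on that basis.

This behavior is established for only one allele combination, so check your own before ordering the RNAi clones. Axis assembly and completion of meiosis would need their own assays.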